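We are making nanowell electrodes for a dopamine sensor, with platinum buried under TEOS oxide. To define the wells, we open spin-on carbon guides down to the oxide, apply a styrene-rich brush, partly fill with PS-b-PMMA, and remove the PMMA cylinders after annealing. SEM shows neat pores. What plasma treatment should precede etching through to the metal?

The customary treatment is an oxygen flash sized for the brush, but it assumes the pores extend almost to the oxide. Yours may end tens of nanometers higher. Brushed TEOS can keep its PMMA preference even when brushed carbon favors PS. PMMA then carpets the floor, and the connected PS blocks cork each pore, potentially leaving your electrodes insulated.

Test flat carbon and TEOS, brushed and untreated, by annealing lamellar PS-b-PMMA at 1.25 times its repeat spacing. Untreated oxide shows what PMMA wetting looks like optically, normally holes, whereas PS wetting gives islands. Expect plugs if the brush gives islands on carbon but holes on TEOS.

Above all, measure the polymer beneath a developed pore by cross-sectional TEM, since its thickness depends on your process. Run directional oxygen for that thickness divided by the in-pore rate, with some overetch, after checking the mask can afford it. Follow with the fluorocarbon etch, strip, and verify well opening and diameter before interpreting any currents.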